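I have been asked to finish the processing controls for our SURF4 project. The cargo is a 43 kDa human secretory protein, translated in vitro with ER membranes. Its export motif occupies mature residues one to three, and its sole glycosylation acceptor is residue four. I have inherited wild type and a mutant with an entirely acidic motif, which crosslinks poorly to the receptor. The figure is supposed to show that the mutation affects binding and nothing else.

I cannot infer equal processing from the untouched sequon. Nor should I expect more glycosylation once the receptor is out of the way, since wild type can acquire a glycan despite co-translational binding beside it. The acidic residues might actually prevent glycosylation, leaving a properly cleaved mutant 2–3 kDa below wild type. Other labs have mixed results, and some acidic mutants retain the sugar, so I need my own evidence.

I will clone three standards with glutamine at the acceptor: one otherwise normal, one acidic, and one uncleavable. I will compare samples with and without proteinase K, reading the protected bands after the 17 kDa marker has run off.

If my mutant sits with the normal and acidic standards, beneath wild type, it has lost the glycan. Endo H should then move wild type down and leave the mutant alone. Should those two standards separate, the uncleavable one will help me tell retained signal peptide from a charge effect.

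Glycan loss would mean we changed two things. I would confirm that the plain glutamine construct binds and is secreted, then repeat crosslinking with both motifs glycan-free, because removing a nearby site can itself strengthen crosslinking.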